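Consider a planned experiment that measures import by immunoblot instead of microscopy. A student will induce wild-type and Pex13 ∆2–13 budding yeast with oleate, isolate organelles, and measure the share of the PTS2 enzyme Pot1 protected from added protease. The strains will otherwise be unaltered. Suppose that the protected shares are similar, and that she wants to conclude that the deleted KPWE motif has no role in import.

Does her conclusion follow?

No. Native Pex7 abundance hides this deletion's defect. Imaging reveals poor PTS2 import at about tenfold less Pex7, where wild type still works.

What should she change?

She should repeat her assay with Pex7 lowered about tenfold in both strains, confirming matched levels by blot and including a PTS1 control. She should also check for Pex7 accumulation in membrane pellets at native expression.

What if only the mutant's Pot1 then loses protection?

She should report that PTS2 import requires the motif when Pex7 is limiting.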